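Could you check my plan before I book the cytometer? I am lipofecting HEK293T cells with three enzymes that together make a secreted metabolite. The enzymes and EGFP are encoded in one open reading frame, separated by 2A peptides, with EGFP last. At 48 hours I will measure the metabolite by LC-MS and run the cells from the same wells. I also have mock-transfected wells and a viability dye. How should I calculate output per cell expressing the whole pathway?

Divide by the number of EGFP-positive cells. A single color becomes misleading when the genes arrive on several separate plasmids, because a cell can express some of those plasmids and leave others silent. Your three enzymes and EGFP are translated from the same message, with EGFP at the end, so green fluorescence is a sound marker for the whole set. You do not need more reporters.

1. Collect the medium, record its volume, and count the live cells in each well.
2. On the cytometer, exclude debris, doublets and dead cells.
3. Set the EGFP threshold just above the background of the mock-transfected cells, and apply it to every sample.
4. Multiply each well's live cell count by its EGFP-positive fraction to get the number of cells expressing the pathway.
5. Subtract the mock wells' metabolite concentration, multiply by the medium volume, and divide by that number of cells.

Report the result as metabolite accumulated per EGFP-positive cell at harvest, with the collection period and the variation between independent transfections.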